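How can an infected cell be scored as uninfected? Some viruses engineered to make cells glow also fuse and kill them. The dying cells go dark while some are still attached, so a fluorescence count misses the most advanced infections. Staining their clustered nuclei reveals them again. In general, a label that fades under stress sends the most affected cells into the wrong category.

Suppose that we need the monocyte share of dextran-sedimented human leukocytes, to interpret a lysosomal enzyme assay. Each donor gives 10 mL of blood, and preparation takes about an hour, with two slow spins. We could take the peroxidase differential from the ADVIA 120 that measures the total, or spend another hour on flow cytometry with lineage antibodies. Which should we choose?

The first option sorts processed cells by the strength of a signal that processing may weaken. Myeloperoxidase corresponds to the glow, isolation to the infection, and the monocyte gate to the "uninfected" score. The neutrophils need not be dying, however, and they lose enzyme during the preparation itself, so reading them promptly is no cure.

The resulting error falls heavily on the rarer cell. If a sample held 60% neutrophils and 6% monocytes, misreading a tenth of the neutrophils would double its apparent monocytes.

Choose flow cytometry. Neutrophils release myeloperoxidase during even gentle sedimentation, and the analyser calls some of them monocytes. Keep the ADVIA for the total, using its baso channel, which reads nuclear features and is unaffected. That channel cannot tell lymphocytes from monocytes, so take the fractions from the lineage antibodies and multiply each by the cells per pellet.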